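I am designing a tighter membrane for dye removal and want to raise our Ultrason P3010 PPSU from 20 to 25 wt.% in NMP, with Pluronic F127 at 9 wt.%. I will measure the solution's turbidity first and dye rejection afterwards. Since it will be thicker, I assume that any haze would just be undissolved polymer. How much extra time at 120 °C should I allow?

Extra hours are unlikely to remove that haze. These mixtures demix on heating, and more PPSU leaves room for less additive. At 25 °C, clouding starts at about 10 wt.% additive with 20 wt.% PPSU, but at about 7 wt.% with 25 wt.% PPSU. Expect your recipe to be cloudy.

At 20 wt.% PPSU with 10–15 wt.% F127, chilling to about −16 °C and returning to room temperature clears the solution. Your concentration is different, so check before relying on that.

Finish dissolving and degassing, cool the solution, and seal some in two vials. Keep one at room temperature. Chill the other, overnight to begin with, and let it return to 20–25 °C closed and unheated. Follow the turbidity of both for several days. Should both clear, resting will do. Should neither, check for water or take the additive below about 7 wt.%.

Spend the extra time on those vials. If chilling is what works, do it after all heating and cast promptly without rewarming, since the clear state may be temporary.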